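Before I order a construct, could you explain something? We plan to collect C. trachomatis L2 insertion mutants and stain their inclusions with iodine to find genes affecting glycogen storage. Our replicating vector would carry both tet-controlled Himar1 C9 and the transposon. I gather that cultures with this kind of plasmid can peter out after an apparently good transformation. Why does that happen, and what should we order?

The cause is probably leaky expression that starts transposition early, though the mechanism remains unconfirmed. What is known, for one strain anyway, is that the decline depends on the allele. C9 transformants die out within four to six selected passages or so, even uninduced, whereas E137K transformants expand and yield chromosomal insertions.

Order E137K with the native glutamine at 131, controlled by the tet promoter and riboswitch A. To generate mutants for staining, induce with 2 mM theophylline plus 10 ng/ml anhydrotetracycline 24 hours after infection.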